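An inhibitor that touches two contributors to an outcome reports them as one. Capsaicin, used to silence sensory nerves around blood vessels, also causes the vessel lining to make less of the dilator nitric oxide. When a drug then relaxes the vessel less, the nerves are assigned the lining's share as well as their own.

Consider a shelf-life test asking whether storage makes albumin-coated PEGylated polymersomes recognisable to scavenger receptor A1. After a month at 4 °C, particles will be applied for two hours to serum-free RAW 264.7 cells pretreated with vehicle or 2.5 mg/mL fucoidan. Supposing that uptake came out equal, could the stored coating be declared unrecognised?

Here too, a single treatment is trusted to change a single route. Fucoidan takes capsaicin's place, and the receptor that of the nerves. But capsaicin's extra action deepens the loss, while fucoidan's offsets it. At saturation in this system, it raises uptake of protein-free polymersomes, whether their surface is methoxy, hydroxyl or phosphate. The cause is unknown. Equal uptake could therefore be blockade cancelled by enhancement, and a recognised coating would be wrongly cleared.

Repeat the test with equally aged bare particles alongside, using washed cells. Calculate a background-subtracted fucoidan-to-vehicle ratio for each particle type, and compare them within replicates, since no standard correction exists. A bare ratio above one beside a coated ratio near one means that blockade may be concealed. In that case, use receptor knockdown or a blocking antibody before assigning a shelf life.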